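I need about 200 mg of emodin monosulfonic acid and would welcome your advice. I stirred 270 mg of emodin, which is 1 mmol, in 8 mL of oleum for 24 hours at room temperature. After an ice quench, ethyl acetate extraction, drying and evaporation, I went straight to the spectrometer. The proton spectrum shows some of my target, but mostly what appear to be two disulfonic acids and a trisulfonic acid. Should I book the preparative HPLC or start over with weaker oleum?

You probably need neither, because this batch should turn into the compound you want. Sulfonation is reversible, and with the excess sulfur trioxide gone, the extra groups come off, presumably by acid-catalyzed hydrolysis. You might expect only the most labile group to leave without heat, stranding a disulfonic acid. However, activation and crowding only suggest the order of loss. With emodin, both di- and trisulfonated material disappear in about three hours, leaving essentially one monosulfonic acid. Separating now would discard future product.

1. Keep your sulfonation and workup as they are. Label the spectrum with the time since the quench, since it describes only that moment.
2. Stir the entire crude in acetonitrile/hexane at room temperature. Do not neutralize it or dry it rigorously first, as leftover acid and water may drive the change.
3. Include an inert internal standard in your assays, starting now, so you can tell whether the amount of monosulfonic acid really rises.
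4. Record spectra at one and three hours. Sample both liquid layers and any solid, because a compound that has moved between phases can look as though it has reacted.
5. Calculate each mole fraction as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count. Look for emodin itself, which would mean the loss has gone too far.
6. Once the polysulfonated signals are gone, run a silica column with 10:1 ethyl acetate/ethanol. A yield of roughly three quarters is a reasonable expectation and would cover your needs.
7. Confirm three aromatic protons and [M−H]⁻ at m/z 349.00. Locate the group by two-dimensional NMR, since directing effects cannot prove its position.

The separate roles of solvent, acid and water have not been tested, so let your own spectra decide when to start the column.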